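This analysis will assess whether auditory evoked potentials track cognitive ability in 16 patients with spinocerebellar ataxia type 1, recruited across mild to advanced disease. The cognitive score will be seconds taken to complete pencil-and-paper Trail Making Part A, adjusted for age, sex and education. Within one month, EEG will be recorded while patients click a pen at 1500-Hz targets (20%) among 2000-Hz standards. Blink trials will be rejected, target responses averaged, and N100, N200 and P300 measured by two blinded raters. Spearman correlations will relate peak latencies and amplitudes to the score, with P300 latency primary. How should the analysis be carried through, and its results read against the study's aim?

I first need to ask what the seconds on Trail Making Part A measure in these patients. The task requires visual search and attention, but also steering a pencil quickly between 25 circles. SCA1 causes dysmetria, tremor and abnormal saccades, and adjusting for age, sex and education removes none of these. Slurred speech is irrelevant here, but hand control is central.

Could that be large enough to matter? Healthy adults take roughly half a minute, and I would expect advanced ataxia to add tens of seconds or more through movement alone, enough to reorder the patients. Advancing disease also affects brainstem and wider brain pathways, plausibly delaying evoked potentials. Across mild to advanced cases, P300 latency and completion time could therefore rise together without latency tracking cognition at all. Blinded raters and rank correlations cannot prevent that.

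I also wonder about the pen click, since movement potentials and its sound could overlap the target response. That seems secondary, particularly for N100, because slow responses will mostly follow the peaks. Recording click times or using silent counting would address it.

Before collecting data, I would add an ataxia rating such as SARA, a motor baseline such as tracing a pre-marked trail, and an untimed cognitive test needing only simple spoken answers, such as matrix reasoning. I would then report the planned Spearman correlations with scatterplots and intervals, alongside partial rank correlations adjusting for motor performance, keeping the other peaks exploratory. With 16 patients, significance needs a rho of about 0.5, and adjustment may not separate closely linked motor and cognitive decline.

I expect longer P300 latency to accompany slower completion, but as designed that would show only an association with a motor-dependent task, quite possibly through overall disease severity. To claim that it tracks cognition, I would need the association to hold with the untimed test, ideally after allowing for ataxia severity.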